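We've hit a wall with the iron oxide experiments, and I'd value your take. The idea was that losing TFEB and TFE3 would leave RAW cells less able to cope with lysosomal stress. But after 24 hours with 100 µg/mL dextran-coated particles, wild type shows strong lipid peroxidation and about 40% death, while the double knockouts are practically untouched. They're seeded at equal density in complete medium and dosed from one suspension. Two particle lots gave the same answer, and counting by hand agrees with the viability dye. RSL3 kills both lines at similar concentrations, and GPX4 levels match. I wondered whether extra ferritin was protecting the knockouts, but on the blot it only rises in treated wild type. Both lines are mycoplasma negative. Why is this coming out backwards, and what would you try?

I'd first suspect that your knockouts take up fewer particles. Losing TFEB and TFE3 can reduce uptake even in fed fibroblasts, so failed delivery can look like protection. The evidence is mixed, so check this in your RAW cells. Ferritin rising only in wild type suggests that only they receive the iron, and equal RSL3 sensitivity shows the knockouts can still undergo ferroptosis. The main alternative is that they aren't releasing iron from the particles. That requires acidic, degradative lysosomes, which TFEB and TFE3 help maintain.

To separate these, wash thoroughly at about six hours, before cells die, and measure total iron per milligram of protein by ICP-MS, or by ferrozine after complete acid digestion, subtracting each line's untreated value. A 4°C control estimates surface binding. Image labile iron with FerroOrange in parallel. Equal total iron with less labile iron points to failed dissolution. Less total iron points to uptake, so titrate the dose in each line and compare peroxidation and death at matched loads. If protection disappears, delivery probably explains it. If loads never overlap, their tolerance of the particles remains untested.

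Then bypass the particles with a ferric ammonium citrate titration, which should raise ferritin in both lines. If it doesn't, look at iron import and export. In wild type, try 10 to 20 nM bafilomycin after particle loading, so uptake is unaffected, and read peroxidation early. Protection would support lysosomal release, while rescue by 1 µM ferrostatin-1 would support ferroptosis.

Finally, re-express TFEB or TFE3 to check that sensitivity returns. Measure iron there too, since rescue may simply restore uptake.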